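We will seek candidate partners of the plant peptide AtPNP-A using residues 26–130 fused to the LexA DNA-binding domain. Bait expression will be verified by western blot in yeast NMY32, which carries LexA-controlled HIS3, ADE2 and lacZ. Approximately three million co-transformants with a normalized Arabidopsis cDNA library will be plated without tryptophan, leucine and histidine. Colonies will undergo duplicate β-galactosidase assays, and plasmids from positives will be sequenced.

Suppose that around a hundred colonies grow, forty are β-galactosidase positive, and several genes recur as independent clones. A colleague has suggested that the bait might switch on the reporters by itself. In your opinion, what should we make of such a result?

Let's start with what a self-activating bait would do on these plates. Every co-transformant carries the bait, so if it switched on HIS3 unaided, a large share of our three million cells would grow and we would see a lawn or heavy background. We have about a hundred colonies, roughly one in thirty thousand. That is orders of magnitude below what our colleague's explanation predicts.

Could the bait instead sit just below the threshold, letting occasional cells through? That could contribute some of the sixty colonies that lack β-galactosidase activity, as could ordinary HIS3 leakiness. But those sixty also show that carrying the bait is not enough to score positive for lacZ. And if escape were unrelated to the prey, we would expect a scatter of unrelated inserts. In a normalized library, where abundant transcripts have been levelled down, recovering the same genes as independent clones points strongly to the prey making the difference.

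The remaining question is whether some preys activate the reporters without needing AtPNP-A, for instance by binding LexA or the promoter, or by sticking to many baits. Such preys can recur too, and a few may well be among our forty. That affects which individual hits survive follow-up, and gives us no reason to discard the screen.

So we should read this as a successful screen that has yielded candidate partners, with bait self-activation very unlikely to explain it. We would take the recurring, in-frame clones first and retransform each with the AtPNP-A bait, LexA alone and an unrelated bait, scoring ADE2 as well. Including bait with empty prey vector will document the answer for our colleague. We would then confirm the bait-specific hits by an independent binding assay, favouring proteins that this secreted peptide could meet in the plant.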